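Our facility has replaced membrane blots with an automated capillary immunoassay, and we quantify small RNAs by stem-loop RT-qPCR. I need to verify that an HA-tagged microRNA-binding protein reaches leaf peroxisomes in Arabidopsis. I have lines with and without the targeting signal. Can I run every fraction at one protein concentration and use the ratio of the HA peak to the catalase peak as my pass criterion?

That ratio could fail a working line. On any instrument, an HA fusion abundant in extract may barely appear in peroxisomes despite efficient delivery, even with a protein-specific antibody. Use RT-qPCR of a known bound microRNA as your criterion. Across biological replicates, require it above background only in targeted peroxisomes, with the microRNA present in both total extracts and catalase recovery comparable. Assay the fusion in separate capillaries with more peroxisomal protein than catalase needs, and report both loads. Evidence is sparse, so determine that amount by titration.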